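**Study guide: what a sample brings with it**

A hasty reader sees blood serum kill a probiotic E. coli and declares the strain safe. Yet bacteria that die after growth in rich broth can multiply in that serum after growth in glucose minimal medium. The mechanism is unknown. In general, a result describes living material as it was prepared, and another preparation may answer differently.

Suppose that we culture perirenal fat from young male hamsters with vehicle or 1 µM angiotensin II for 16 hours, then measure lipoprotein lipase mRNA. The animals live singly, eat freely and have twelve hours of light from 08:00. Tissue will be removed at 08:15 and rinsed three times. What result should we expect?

| Part | Bacteria | Fat |
|---|---|---|
| Preparation | Growth medium | Donor's time of day |
| Fixed challenge | Serum | Hormone |
| Tempting error | "It cannot survive" | "It cannot respond" |

**Prediction.** Suspect a weak or absent response, and a possible false negative. That direction comes from rats, whose perirenal fat shows no detectable suppression when removed at lights-on. Whether hamsters behave similarly needs checking.

**What to do.** Bacteria can be regrown in a different medium, but an explant's history must be chosen before dissection. Food access alone does not secure it. Fed male rats yield responsive fat six or twelve hours after lights-on, probably because phospholipase C β4, which passes on the signal, is high then. Add a 14:00 hamster group, keep food available and divide every animal's fat between vehicle and hormone. Compare the fold changes directly. Stronger suppression at 14:00 would support collecting then, while two negatives would leave other hours open.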